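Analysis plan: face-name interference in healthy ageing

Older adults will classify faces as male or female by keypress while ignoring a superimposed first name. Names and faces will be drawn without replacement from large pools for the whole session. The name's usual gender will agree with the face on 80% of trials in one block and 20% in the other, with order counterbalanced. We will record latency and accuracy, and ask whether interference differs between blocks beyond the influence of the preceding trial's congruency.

We will fit the standard multilevel model to correct response times, with `cong * block_type` and `cong * prev_cong`, and report the congruency-by-block estimate and confidence interval.

This could mislead if names recurred, because a distractor can retrieve its last response from several trials back, and unequal rates of matching responses can generate the interaction. Results on that mechanism differ among laboratories, so it should be tested wherever distractors repeat. Sampling without replacement leaves our names with no earlier response to retrieve. We will confirm this in the logs and add no response-match term.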